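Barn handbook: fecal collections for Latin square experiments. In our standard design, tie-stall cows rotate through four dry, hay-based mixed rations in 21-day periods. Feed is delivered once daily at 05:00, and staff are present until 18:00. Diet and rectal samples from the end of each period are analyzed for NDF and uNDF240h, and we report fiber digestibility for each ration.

1. Collect at 13:00 on each period's last three days. Eight hours after feeding, fecal uNDF240h should be near its daily mean.
2. For two daily collections, use 17:00 and the next 05:00, and average them. The 12-hour peak roughly offsets the trough at feeding.
3. Never rely on 05:00–09:00 alone. The marker tends to be lowest then, understating fiber digestibility, and rotating cows through diets cannot cancel a bias shared by every period.
4. Check several cows against round-the-clock composites, because support for these times is limited. Reschedule if the differences consistently share one sign.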